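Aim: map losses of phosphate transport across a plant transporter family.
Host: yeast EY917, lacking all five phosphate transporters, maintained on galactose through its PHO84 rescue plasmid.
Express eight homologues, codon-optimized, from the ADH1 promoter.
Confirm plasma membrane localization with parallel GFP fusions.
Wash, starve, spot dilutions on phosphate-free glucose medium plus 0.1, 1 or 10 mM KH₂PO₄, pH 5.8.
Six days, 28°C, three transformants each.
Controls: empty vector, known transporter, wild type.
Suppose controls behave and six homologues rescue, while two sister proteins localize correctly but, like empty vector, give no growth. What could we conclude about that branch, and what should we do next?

Six rescuing homologues and well-behaved controls would show that the host, promoter and medium can report plant phosphate transport. Glucose represses the rescue plasmid, and the empty vector rules out growth on residual Pho84 or stored phosphate. Three transformants make a bad clone unlikely. Correct localization argues against failed expression or trafficking, although it is measured on fusions and does not prove activity. Merely low affinity is a weak explanation when even 10 mM phosphate gives nothing.

What the plates cannot establish is that all eight proteins need the same conditions. They vary phosphate a hundredfold but offer one pH and, with potassium phosphate in ordinary synthetic medium, little sodium. Related transporters can differ in pH optimum or coupling ion, and yeast itself has both proton-coupled Pho84 and sodium-coupled Pho89, which works best in alkaline conditions. A branch could also have come to depend on a plant partner or regulatory modification, or transport too slowly to support growth. The six successes say little about those possibilities. Nor are the two sisters independent confirmations, since one inherited change in requirements would produce the same pattern as one ancestral loss.

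The supportable conclusion is therefore that this branch fails to complement EY917 at pH 5.8 in this medium. Loss of transport is a candidate explanation, but marking it on the tree would risk recording specialization as loss.

Next, measure short-term radiolabelled phosphate uptake by the two untagged proteins in glucose-shifted cells, from about pH 4.5 to 8, with and without sodium. Include empty vector under every condition, a rescuing homologue, and Pho89 as the positive control for alkaline, sodium-driven uptake. If either sister shows saturable uptake above background, score it as retaining transport and drop the claim of a branch-wide loss. If both remain negative, express them in a plant uptake mutant, where native regulation is more likely to be available. Rescue there would mean retained function, while failure despite correct localization would justify mapping a probable loss of uptake.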